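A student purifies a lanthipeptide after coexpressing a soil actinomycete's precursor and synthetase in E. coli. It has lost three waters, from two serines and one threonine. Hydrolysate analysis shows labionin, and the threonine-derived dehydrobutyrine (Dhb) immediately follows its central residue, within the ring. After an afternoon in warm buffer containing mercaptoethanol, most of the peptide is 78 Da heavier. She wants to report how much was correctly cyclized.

**Does the heavier fraction represent unfinished rings?**
It need not. Fully cyclized peptide can add thiol at Dhb without containing any dehydroalanine.

**Why doesn't the neighboring quaternary carbon prevent this?**
Ring formation probably bends Dhb toward the product's geometry, outweighing the crowding. That explanation is tentative and rests on one scaffold.

**How should she check?**
She should incubate her product and a linear, Dhb-containing analog at 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Activation predicts one adduct dominating by five hours while the analog stays essentially unchanged.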